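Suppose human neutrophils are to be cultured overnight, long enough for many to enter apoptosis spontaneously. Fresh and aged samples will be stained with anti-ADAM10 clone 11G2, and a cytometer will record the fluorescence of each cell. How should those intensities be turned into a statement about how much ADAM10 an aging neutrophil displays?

Fluorescence arises from background plus bound antibody, and binding requires protein that is both present and accessible. Roughly, signal = background + k × abundance × accessibility, where k depends on the reagent and instrument.

Subtracting background and dividing cancels k:

R = (apoptotic signal − apoptotic background) / (live signal − live background)

R still multiplies the change in abundance by the change in accessibility, so one antibody cannot separate them. This matters in staurosporine-treated CEM cells, where apoptosis nearly erases 11G2 staining while ADAM10-dependent shedding increases.

For neutrophils, compare dye-excluding, annexin V-positive cells with healthy cells negative for annexin V and active caspase-3. If R stays near one, keep 11G2. Otherwise, change the epitope by staining a parallel, intact, unfixed aliquot with a knockout-validated antibody that binds extracellularly, outside the disintegrin domain recognized by 11G2.

If only the 11G2 ratio drops, masking is favored, and the second antibody is worth trying as a replacement. If both drop, both sites might be concealed, so try surface biotinylation of sorted cells and blot for mature ADAM10 before claiming loss.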